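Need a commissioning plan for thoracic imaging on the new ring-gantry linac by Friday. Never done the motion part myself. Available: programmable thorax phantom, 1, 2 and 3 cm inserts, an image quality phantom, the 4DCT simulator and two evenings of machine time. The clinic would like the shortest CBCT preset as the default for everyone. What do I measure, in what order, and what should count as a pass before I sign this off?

I'd plan to approve the shortest preset for breath-hold, and make its free-breathing use conditional on the motion tests. A scan of about 6 s sees briefly occupied positions from few angles, so with large, exhale-weighted motion the envelope can collapse abruptly to little more than the target at exhale. Small or sinusoidal motion can hide this. Agree tolerances beforehand with the responsible physicist, using AAPM TG-142, TG-179 and TG-76.

Before your machine time, check the phantom's travel with a ruler and acquire static and 4DCT references. Use 10, 20 and 30 mm peak-to-peak motion at 4 s with an exhale-weighted waveform such as cos⁶, then 20 mm at 7 s and one irregular trace. Run everything with the 2 cm insert, adding the 1 cm insert at 10 and 30 mm and the 3 cm at 30 and 40 mm. Collapse may begin once travel exceeds the diameter, but check that for each size. Expected envelope length is diameter plus travel, and 4DCT should reproduce it within about 2 mm for regular motion.

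On evening one, do the static work for the shortest and a slow preset, ideally near 60 s. Check isocentre coincidence, scaling and known couch shifts, each within 1 mm. Then measure uniformity, HU, resolution and contrast against vendor specifications, and dose if you can borrow a chamber. Scan each insert stationary, fix your window and contouring method, and rehearse one moving scan.

On evening two, run the motion cases on both presets, hardest first: the 1 cm insert at 30 mm, then the 7 s period. Repeat the fast scans at three or more starting phases, because one can pass by luck. Record envelope length and volume against the 4DCT maximum intensity projection, and match error against the average. Include metal artifact reduction if you'll use it, since it can bring on collapse at smaller travel. Save the last hour for a simulated breath-hold and an end-to-end run.

My suggested pass is a match within 2 mm (1 mm for SBRT) and length within 3 mm of the reference on every repeat. Sign off only the sizes and travel that pass, without interpolating towards a failure, listing gating and dose calculation as excluded unless tested. Elsewhere, use the slow preset if it passes, or 4D CBCT or breath-hold. State explicitly that an ITV must never be reduced from a fast free-breathing scan.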